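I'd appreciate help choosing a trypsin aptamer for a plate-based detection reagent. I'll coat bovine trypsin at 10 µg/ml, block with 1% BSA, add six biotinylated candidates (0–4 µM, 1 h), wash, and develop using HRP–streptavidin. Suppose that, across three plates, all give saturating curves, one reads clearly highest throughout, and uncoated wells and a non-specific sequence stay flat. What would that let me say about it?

I'll follow the signal, starting with the trypsin. Some sticks to the plastic, some digests itself, and the rest washes away. What stays may be partly unfolded or have faces hidden, so the ranking could differ in solution. That would matter for capturing dissolved trypsin, but I'm choosing a plate reagent, and all six candidates meet the same surface.

Next comes the aptamer. It could stick to plastic or BSA, or simply cling to positively charged trypsin. Any of these would have to supply much of the signal to mislead me, and the flat uncoated wells and non-specific sequence argue against that.

Then I wash, losing whatever dissociates quickly, and streptavidin finds only the accessible biotins. The final height therefore combines available sites, retention and tag exposure. It isn't an affinity measurement, but those are the properties I want in a detection reagent.

So I'd say this aptamer binds adsorbed bovine trypsin in a saturable, sequence-dependent way and gives the strongest signal of the six in this format, and I'd take it forward at a concentration near the start of its plateau. I'd label any half-saturation value as apparent, leaving solution affinity and selectivity over other proteases as separate questions.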